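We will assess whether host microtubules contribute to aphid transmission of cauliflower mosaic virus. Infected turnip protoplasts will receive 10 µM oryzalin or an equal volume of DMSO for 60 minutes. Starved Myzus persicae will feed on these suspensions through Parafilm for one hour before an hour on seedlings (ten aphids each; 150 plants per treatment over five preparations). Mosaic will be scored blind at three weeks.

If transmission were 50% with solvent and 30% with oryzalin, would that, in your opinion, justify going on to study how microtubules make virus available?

Mosaic records the whole chain of probing, virus retention on the stylets and inoculation. Because the aphids sample oryzalin along with the cells, an effect on the insects could lower transmission even if host microtubules were irrelevant. The proposed fall corresponds to roughly 6.7% versus 3.5% success per aphid, so their performance would have to be nearly halved.

That is unlikely here. Oryzalin strongly prefers plant to animal tubulin, and the dose ingested from a 10 µM suspension is tiny. Retention depends on the viral helper P2 binding the stylet cuticle, a process with no evident oryzalin target. DMSO is matched, and carryover to seedlings should be negligible.

Killing protoplasts could also reduce acquisition, but an hour at this concentration normally depolymerises microtubules while leaving cells alive. A viability stain would readily reveal a loss large enough to matter. With neither side effect nor a microtubule contribution, both groups should remain near 50%.

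A result of 75 versus 45 infected plants, reasonably consistent across preparations, would therefore justify the follow-up. It supports a contribution from host microtubules, and imaging P2 and virions with and without oryzalin would be a sensible next step towards the mechanism.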